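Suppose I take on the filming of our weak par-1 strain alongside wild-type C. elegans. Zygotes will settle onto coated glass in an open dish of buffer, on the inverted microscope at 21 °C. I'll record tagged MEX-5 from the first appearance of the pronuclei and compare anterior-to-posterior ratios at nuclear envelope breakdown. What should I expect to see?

A fragile strain will be building its asymmetry on the microscope, which makes me ask whether the setup could disturb it while sparing the control. That can happen on agarose pads. A weak par-1 zygote squeezed under a coverslip while establishing polarity can give variable results, perhaps because it lacks a backup. With that mount I would accept only embryos already at pronuclear migration or later when covered.

But that effect requires compression, and these embryos will lie on glass with only buffer above them. Nothing squeezes them at any age, so there is no onset of compression to stage against.

I expect anterior enrichment in wild type, and a ratio nearer one in the mutant if the allele weakens the gradient. I'll start with young zygotes as planned, subtract background, and compare the strains at envelope breakdown.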